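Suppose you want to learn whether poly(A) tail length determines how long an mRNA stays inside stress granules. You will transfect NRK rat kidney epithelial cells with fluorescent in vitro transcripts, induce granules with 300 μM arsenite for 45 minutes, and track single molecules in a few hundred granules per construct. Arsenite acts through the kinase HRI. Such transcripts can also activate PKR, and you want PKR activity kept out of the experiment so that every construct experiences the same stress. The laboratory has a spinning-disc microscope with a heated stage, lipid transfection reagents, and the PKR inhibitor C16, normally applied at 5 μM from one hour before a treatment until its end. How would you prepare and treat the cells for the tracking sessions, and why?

Your comparison depends on tail length being the only thing that differs between dishes. PKR threatens that because it phosphorylates the same eIF2α site as HRI, and each transcript preparation may carry a different amount of double-stranded by-product. The convenient answer is to add C16 at the usual dose to every dish.

If that gave misleading residence times despite careful execution, I would suspect the inhibitor first. C16 competes with ATP, and at 5 μM its selectivity is doubtful. Effects on other kinases could change eIF2α signalling or granule dynamics, and equal dosing would not cancel an effect that interacts with tail length. Timing is a further weakness, since PKR can encounter the RNA hours before the usual pretreatment begins. Extending treatment to cover transfection would only increase the drug exposure. Those risks matter when granule behaviour is itself the measurement.

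The trigger can instead be largely removed. PKR responds mainly to duplex RNA, which cellulose purification depletes, and N1-methylpseudouridine reduces activation further. The modification might shift absolute residence times, but it leaves the tail unchanged and is shared by every construct. Lipid reagent should be a minor stress at a low, matched dose, which single-molecule tracking needs anyway. RNA trapped in endosomes should matter little if you score mobile single molecules entering granules.

I would therefore leave out C16 and make cap 1, N1-methylpseudouridine transcripts with template-encoded tails, identically labelled bodies and cellulose purification. Transfect low, equimolar amounts, replace the medium, and allow a fixed recovery of about three hours to limit tail shortening. Then apply 300 μM arsenite for 45 minutes and track at 37 °C within a fixed window, with arsenite still present. Beforehand, check once that each construct without arsenite leaves eIF2α phosphorylation and granule counts at mock-transfected levels, and repurify any that does not. I am fairly confident that this will keep PKR negligible, and more confident that it will be easier to interpret than tracking in drug-treated cells.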